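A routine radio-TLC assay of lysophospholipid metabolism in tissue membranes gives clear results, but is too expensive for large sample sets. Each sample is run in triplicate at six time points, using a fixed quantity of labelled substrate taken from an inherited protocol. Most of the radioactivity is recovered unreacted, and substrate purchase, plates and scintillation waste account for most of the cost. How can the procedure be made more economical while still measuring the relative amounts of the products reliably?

Cut the radioactivity per incubation first, since precision depends on the counts in the products and most of your label goes unused. Shrink the reaction, for example to a quarter of its volume, keeping substrate and membrane concentrations unchanged, and load the whole extract. If smaller volumes are awkward, replace some label with unlabelled substrate.

Check the inherited dose too, by measuring the membranes' own lysophospholipid by TLC and GC. A large excess wastes label and may favour hydrolysis over transacylation. This may not hold in your tissue, so try 0.5, 1, 2 and 5 times the endogenous amount. If product ratios shift, dose near that amount, unless you need comparability with earlier results.

Let the weakest product of interest set the limit. About 1,000 accumulated counts gives 3% counting error when background is small, so a 200 cpm band needs only five minutes. Existing data will show how far you can go.

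Next, run the full time course only on representative samples of each tissue or treatment. Assay the rest in duplicate at one time within the linear range, reducing eighteen incubations to two. Keep two times if one product is converted into another.

Use narrower lanes and, if available, a phosphorimager, which eliminates scraping and scintillation waste. It works well for carbon-14, though tritium needs special screens. Otherwise, scrape only the product and substrate bands into minivials.

Before switching, compare both procedures on about six samples spanning your activity range, expressing each product as a fraction of total product counts. Keep a boiled blank in every batch, because substrate impurities can swamp weak bands.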